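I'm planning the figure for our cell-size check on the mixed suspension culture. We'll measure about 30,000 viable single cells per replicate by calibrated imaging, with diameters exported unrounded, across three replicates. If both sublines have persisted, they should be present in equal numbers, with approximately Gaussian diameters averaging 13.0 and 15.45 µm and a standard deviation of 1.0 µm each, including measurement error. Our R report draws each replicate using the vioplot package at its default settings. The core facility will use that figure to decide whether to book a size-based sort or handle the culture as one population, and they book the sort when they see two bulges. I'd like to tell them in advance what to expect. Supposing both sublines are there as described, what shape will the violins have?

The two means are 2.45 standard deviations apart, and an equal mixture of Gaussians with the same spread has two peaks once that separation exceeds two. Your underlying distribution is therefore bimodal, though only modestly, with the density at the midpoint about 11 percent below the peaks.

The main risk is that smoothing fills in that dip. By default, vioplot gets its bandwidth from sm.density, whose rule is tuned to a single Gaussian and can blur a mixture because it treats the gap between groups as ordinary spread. Can we count on 30,000 cells to prevent that? A textbook bandwidth would be narrow enough, but what matters is the curve that the package actually draws. Default vioplot can show a single bulge for two equal groups this far apart even in samples this large, which has been observed in limited testing and would not come out of the formula. Oversmoothing is the likely cause, and versions may differ. You can check yours by simulating 15,000 diameters from each subline and passing them through the report.

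Tell the facility to expect probably one broad bulge centred near 14.2 µm in each replicate, even if both sublines are there. Under their present rule, they would then treat a mixed culture as one population. I would replace the figure with a ggplot2 violin, which should resolve the shallow waist, and have them decide from that together with Hartigan's dip test on each replicate.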